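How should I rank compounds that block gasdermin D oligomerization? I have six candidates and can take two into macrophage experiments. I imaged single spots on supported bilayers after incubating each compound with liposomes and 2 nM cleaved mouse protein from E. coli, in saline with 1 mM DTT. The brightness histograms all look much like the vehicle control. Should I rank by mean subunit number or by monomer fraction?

Repeat the assay without DTT, and compare spots per area before ranking by either measure. With nanomolar gasdermin D, 1 mM DTT can itself suppress stable membrane binding, so your vehicle control may already be inhibited. Switching to TCEP or 2-mercaptoethanol will not solve this. An effective compound may also remove spots without increasing monomers, because uninserted protein can rinse off.

Work out what the protein and caspase stocks each contribute by dividing their reductant concentration by their dilution factor, and desalt as needed. Run vehicle, each compound, uncleaved protein and vehicle plus 1 mM DTT. Experience varies among labs, so use that last sample to verify the effect yourself.

Tabulate dilution-corrected density, then size from monomer-calibrated brightness corrected for dark tags. Confirm your choices by liposome leakage, since normal binding does not guarantee working pores.

If any candidate targets Cys192, remember that this residue can be S-acylated even in E. coli. Check by N-ethylmaleimide blocking, hydroxylamine cleavage, thiol capture and blotting, with no-hydroxylamine and C192A controls.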